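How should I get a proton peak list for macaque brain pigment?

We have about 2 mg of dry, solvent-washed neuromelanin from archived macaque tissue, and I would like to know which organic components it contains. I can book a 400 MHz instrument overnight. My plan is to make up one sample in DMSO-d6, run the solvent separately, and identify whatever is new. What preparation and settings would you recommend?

Book several nights, because you need successive extracts of one pellet. Expect only around 50 µg to dissolve per milligram. At that level, loosely held compounds can rival the pigment's signals, and since they arrive with the solid, your solvent run will miss them.

1. Give about 1 mg of pigment 48 hours of very slow stirring in 0.7 mL of DMSO-d6. Skip sonication, which is unnecessary and has untested effects.
2. Centrifuge, pipette off only clear liquid, and save the solid.
3. Use WATERGATE suppression and 1.5 Hz line broadening. Start near 8,000 scans, adjusting for signal-to-noise at 5.1 ppm.
4. Most importantly, repeat this on the saved solid two or three times, with fresh solvent and unchanged settings. Dolichol should remain at 1.6, 2.0 and 5.1 ppm. Expect to lose the tempting aromatic peak at 7.2 ppm, along with probable protein material at 3.7, 4.6 and 5.5 ppm.
5. Run water-suppressed DOSY, initially with a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths. Flag anything faster than the 5.1 ppm peak. Contaminants may turn up at 6.5, 8.2 and 8.5 ppm.
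6. Confirm dolichol through the 5.1 ppm proton's COSY correlation to 2.0 ppm and its HSQC correlation to carbon near 125 ppm. Signals at 0.85 and 1.2 ppm that lack links to dolichol indicate other, saturated chains.

For size, use r = kT/(6πηD) and M = (4/3)πr³ρN, with Boltzmann's constant k, absolute temperature T, viscosity η (2.2 mPa·s at 25 °C), diffusion coefficient D, density ρ (assume 1 g/cm³) and Avogadro's number N. Roughly 1.4–52 kDa is plausible, assuming spheres.

Your list will mainly cover lipids and cannot give melanin content. Persistence suggests covalent attachment without proving it. Macaque pigment may behave differently, so trust your own extraction series, and examine the residue by high-resolution magic-angle spinning NMR if enough remains.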